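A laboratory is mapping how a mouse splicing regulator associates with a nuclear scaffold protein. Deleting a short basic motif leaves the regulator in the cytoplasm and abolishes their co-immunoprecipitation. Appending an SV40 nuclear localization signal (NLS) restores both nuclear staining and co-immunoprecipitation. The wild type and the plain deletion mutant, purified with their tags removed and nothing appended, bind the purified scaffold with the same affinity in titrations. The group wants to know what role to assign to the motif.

Such data arise when a protein keeps its binding surface but cannot reach its partner. The two occupy different compartments, so little complex forms until import is restored.

A rescue can mislead when the only deletion construct that associates is one carrying an added NLS. That signal is itself a short basic motif, and it may stand in for the native one in binding, even from a distant site. One would then change only the third residue of the native four-residue core, which importin usually tolerates, and look for a nuclear mutant that loses association.

Here, however, the purified deletion mutant binds with normal affinity while carrying neither the native motif nor a replacement. Nothing has been added that could substitute for the missing residues, and the titration does not depend on transport.

The usual reading therefore holds. Report that the motif is required for nuclear import and is dispensable for binding this scaffold under the conditions tested. Present the titrations beside the rescue, and continue mapping the binding surface elsewhere in the regulator.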